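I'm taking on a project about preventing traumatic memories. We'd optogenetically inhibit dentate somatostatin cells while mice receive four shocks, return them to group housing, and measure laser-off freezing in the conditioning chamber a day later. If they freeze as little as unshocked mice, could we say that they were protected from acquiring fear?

The treatment would be present for the experience and gone for the assessment. Recall can depend on recreating the conditions of learning, so apparent protection might be concealment. Our inhibition would probably channel the memory into disinhibited cells, and if the chamber then failed to reactivate them, we'd claim prevention in mice still carrying the association.

Laser-off freezing can't settle this, because inhibiting the same cells again can bring the fear out. Other groups' results are uneven, so I'll check directly. Before the planned test, I'll run two minutes off, three on and two off, shock-free and at training light settings, in both novel and conditioning chambers, counterbalanced. I'll include fluorophore controls and opsin mice shocked without light. If only the treated mice show a reversible rise in either chamber, I'll report that fear was acquired but natural cues retrieve it poorly.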